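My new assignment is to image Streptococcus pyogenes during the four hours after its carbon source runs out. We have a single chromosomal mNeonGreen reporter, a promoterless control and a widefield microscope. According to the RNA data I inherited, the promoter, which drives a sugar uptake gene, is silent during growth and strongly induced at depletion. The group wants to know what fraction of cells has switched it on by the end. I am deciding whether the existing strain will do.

Most people would simply use untagged mNeonGreen and count bright cells, and I think that is right. Tag choice becomes a problem when imaging shutdown: old protein must disappear, yet the usual ASV degradation tag leaves S. pyogenes almost invisible, making LDD the better option. My promoter starts silent, though, and I only need to know which cells have turned it on. Persistent protein helps me, and degradation would cost signal. I will image the existing strain before depletion and four hours afterward, counting cells above a threshold set from the promoterless control.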